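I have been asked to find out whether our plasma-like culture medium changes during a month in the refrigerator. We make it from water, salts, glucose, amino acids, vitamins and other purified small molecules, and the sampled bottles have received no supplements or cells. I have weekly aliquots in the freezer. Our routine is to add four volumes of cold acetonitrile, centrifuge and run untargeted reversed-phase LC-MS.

Does this need anything before the solvent? With real serum or plasma, I would first bring the sample to 1% formic acid, because metabolites attached to carrier proteins probably disappear into the pellet otherwise. But these bottles contain only small molecules. There is no albumin or other protein to hold anything, so acid has nothing to release, and it could alter the fragile ingredients I am tracking. I will add the acetonitrile directly, spin, and inject the aliquots in random order with blanks and a pooled control, as we always do.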